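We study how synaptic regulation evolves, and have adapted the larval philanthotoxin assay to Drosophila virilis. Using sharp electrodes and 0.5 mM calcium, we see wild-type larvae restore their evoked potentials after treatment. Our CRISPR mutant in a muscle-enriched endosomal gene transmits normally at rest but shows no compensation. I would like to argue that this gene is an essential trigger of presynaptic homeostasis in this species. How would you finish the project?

Put your effort into finding out whether the mutant compensates at physiological calcium. In D. melanogaster, potentiation can be entirely absent at 0.3–0.5 mM and present at 1.5 mM, even when a gene is depleted only in muscle and baseline transmission is normal. Your mutant might likewise trigger the response but be unable to express it in your saline. Such recovery is known from one pathway, its mechanism is unexplained, and other mutants fail at both levels, so you need your own test.

1. Record wild type and mutant, with and without toxin, at 1.5 mM calcium, a reasonable starting assumption for virilis. Leave magnesium as it is. Move to two-electrode voltage clamp, since nonlinear summation of large potentials can mask differences.

2. For each muscle, calculate quantal content = mean evoked amplitude / mean miniature amplitude. Judge treated animals against untreated ones of the same genotype in the same saline. Complete compensation means twice the quantal content when miniatures fall by half. Look also for a baseline deficit that low calcium concealed.

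3. Should the mutant recover, fill in 0.7 and 1.0 mM. The change may be abrupt, and its position may differ between species and salines.

4. Expose larvae to toxin at 0.5 mM, where yours fail, then exchange to 1.5 mM and record without delay, because induction needs only seconds to minutes. Complete compensation suggests that the trigger worked in low calcium. If you can obtain a virilis GluRIIA mutant, record double mutants at both levels as an independent check. Compensation only in high calcium again implicates expression.

With recovery and a successful switch, write that the gene allows potentiation to be expressed in low calcium. With failure throughout and compensating controls, write that it is required over the concentrations tested. Even that outcome would not by itself make it the trigger.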